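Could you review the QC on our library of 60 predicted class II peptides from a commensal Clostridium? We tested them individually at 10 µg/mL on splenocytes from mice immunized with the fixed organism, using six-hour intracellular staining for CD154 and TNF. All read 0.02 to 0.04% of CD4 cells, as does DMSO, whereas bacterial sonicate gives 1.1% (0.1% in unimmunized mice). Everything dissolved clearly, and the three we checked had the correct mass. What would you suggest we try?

Your QC looks adequate, and my best bet is that individual responses are too small to see. The sonicate response shows that the immunization and staining work, and three correct masses make a general synthesis failure unlikely. But if that 1.1% is spread over 100 epitopes, each averages about 0.01%, which disappears into your background.

The other real possibility is that the predictions missed the epitopes. Sixty peptides sample very little of several thousand proteins, and predicted binding says little about abundance or processing.

First confirm that the predictions used your strain's allele (I-Ab for C57BL/6). Then reverse the screen, priming with peptides to expand rare cells and recalling with bacteria to test natural processing. Inject pools of about nine subcutaneously, 100 µg of each peptide with 25 µg LPS in incomplete Freund's adjuvant. On day 12, run an IFN-γ ELISpot with 500,000 node and spleen CD4 cells and 300,000 irradiated naive splenocytes per well. Recall separately with subpools of three (25 µg/mL each), titrated whole killed bacteria, medium, irrelevant peptide and ConA. After subtracting background, require both peptide and bacterial responses to exceed those of adjuvant-only mice, then resolve positive subpools in new mice.

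If nothing passes, look beyond this library:

1. Enrich the responders. Culture splenocytes from bacterially immunized mice with about 10 µg/mL sonicate for 10 to 14 days, adding 10 to 20 U/mL IL-2 from day 3. Rest them for two days, then restimulate with fresh antigen-presenting cells. As a last check, include six pools of ten peptides, at 2 µg/mL each and under 0.5% DMSO.
2. Locate the antigen. Test the same line against cell wall, membrane, cytosolic and secreted fractions. Include MHC II blocking antibody to confirm restriction, and uninoculated broth and an unrelated bacterium to check specificity.
3. Identify the proteins. Separate the active fraction by chromatography or SDS-PAGE, retest, and submit the positives for mass spectrometry. Express the best five to ten candidates in E. coli and test them as heat-killed bacteria.
4. Map any positive protein using 15-mers overlapping by 11 residues.

If the line is too mixed to give clear peaks, make hybridomas and screen them against the fractions or a genomic expression library.

Freeze plenty of the line early, and if you ultimately care about colonization, confirm hits on gut T cells from colonized mice, since peptides and fixed bacteria can prime different specificities.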